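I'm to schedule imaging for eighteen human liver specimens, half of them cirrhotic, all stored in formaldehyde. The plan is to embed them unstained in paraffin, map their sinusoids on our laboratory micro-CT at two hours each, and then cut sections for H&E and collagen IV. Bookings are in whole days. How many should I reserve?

Multiplying it out assumes that each scan can distinguish a fine structure from the material soaked into it. When their densities are close, edges are faint and take far longer to emerge from noise. Here I have protein against wax, probably the reason liver can be difficult. So thirty-six hours may be a serious underestimate, and might buy eighteen volumes I can't trace.

Other labs' results vary too much for me to borrow their timings. Cellular detail in wax can take hours to days, so I'll reserve a pilot slot first: one narrow core, a long scan, drift correction and phase retrieval, checked against its own stained sections. If I can follow sinusoids, that scan time sets the schedule.

Meanwhile, everything else stays out of wax in case I need to freeze-dry it. That means acetic acid, buffered saline, ultrapure water, ethanol, snap-freezing and lyophilising to constant mass, then scanning dry without stain. The evidence is thin, but this can reveal sinusoids and septa, with both our stains still working after rehydration and embedding. Pieces may fall to 30% of their volume while largely keeping their architecture, so I'll allow time to measure them and process adjacent controls. I'll book the full series once one preparation gives traceable sinusoids.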